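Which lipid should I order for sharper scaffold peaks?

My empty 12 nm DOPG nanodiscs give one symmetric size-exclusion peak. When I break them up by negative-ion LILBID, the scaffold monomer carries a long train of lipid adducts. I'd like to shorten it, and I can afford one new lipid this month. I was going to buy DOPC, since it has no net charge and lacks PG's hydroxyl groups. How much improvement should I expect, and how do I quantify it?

Buy dimyristoyl PG (DMPG), which should leave roughly half as much lipid on your scaffold. DOPC will probably look just like your current sample. Although polar interactions strengthen once water is gone, dioleoyl PC, PG and PS stay attached in nearly equal numbers. Dimyristoyl PC won't help much either, because PC remains high even with short saturated tails. If you have a scaffold for 8 nm discs, combining it with DMPG should shed a few more lipids.

Check the new discs on your column, then run both batches in 50 mM ammonium acetate near pH 7. Use one laser setting, high enough to release monomers with distinguishable adducts, and measure lipid-free scaffold too.

Convert the axis to mass and take each monomer envelope's full width at half maximum. Subtract the lipid-free width, divide by the mass of one lipid, and see whether the adduct ladder agrees. That number reflects spread. For an average load, divide the centroid displacement by the lipid mass.

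The evidence is limited and doesn't separate chain length from saturation, so repeat the preparation before believing a difference of a lipid or two.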